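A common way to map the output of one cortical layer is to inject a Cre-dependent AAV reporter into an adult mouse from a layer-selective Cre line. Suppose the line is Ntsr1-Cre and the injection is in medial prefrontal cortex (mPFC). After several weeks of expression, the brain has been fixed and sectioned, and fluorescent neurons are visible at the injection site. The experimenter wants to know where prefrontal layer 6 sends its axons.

The usual approach is to call these neurons layer 6 and image the thalamus, but that borrows an identity established in primary cortex.

Consider how the signal arises. A neuron fluoresces when it both takes up virus and expresses Cre. Its axon then carries that fluorescence to its targets. The map therefore describes whichever cells express Cre locally, and these can differ between areas.

In mPFC, labs report mixed results. GN220 can label relatively few layer 5a neurons that densely innervate nucleus accumbens, with none in layer 6. A line listed as GN209 labels mainly layer 6 corticothalamic neurons, plus scattered layer 5 cells. Whether founder line explains this is untested.

Each unknown thus needs checking in your animals:

1. Confirm which line you have.
2. Counterstain with calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Layer 5a lies between the first two bands.
3. Immunostain the reporter, then image both accumbens and mediodorsal thalamus.
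4. Count labeled neurons before interpreting an empty thalamus, since sparse labeling can also produce one.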